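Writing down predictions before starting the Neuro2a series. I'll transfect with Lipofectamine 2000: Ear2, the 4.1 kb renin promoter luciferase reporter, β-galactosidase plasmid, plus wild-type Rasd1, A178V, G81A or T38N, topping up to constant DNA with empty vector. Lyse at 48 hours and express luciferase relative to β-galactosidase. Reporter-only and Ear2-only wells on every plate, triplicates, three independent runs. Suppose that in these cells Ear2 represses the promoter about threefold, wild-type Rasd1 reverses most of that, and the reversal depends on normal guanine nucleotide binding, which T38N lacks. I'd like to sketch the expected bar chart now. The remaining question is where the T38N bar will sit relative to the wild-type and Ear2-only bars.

Set the reporter-only wells to 1.0 after dividing by β-galactosidase. Threefold repression puts Ear2 alone at about 0.33. Wild-type Rasd1 reverses most of that, so its bar goes at roughly 0.8 to 0.9. If reversal requires normal nucleotide binding and T38N lacks it, T38N should leave the repression in place.

Could T38N fall below Ear2 alone? Nucleotide-binding mutants of Ras-family proteins can act as dominant negatives by tying up exchange factors. For that to lower the bar appreciably, endogenous Rasd1 would have to be relieving a good share of the repression already, despite overexpressed Ear2. The large rescue by added wild type suggests that endogenous activity is limiting, so I expect any such dip to be small. Poor expression of T38N would also leave the bar at the Ear2-only level, so that would not change the sketch. Total DNA is constant, and β-galactosidase normalisation should take care of ordinary differences in transfection between wells.

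I will normalise within each plate, average the triplicates, and plot the mean and spread of the three independent runs. The gap between wild type and T38N should be about 2.5-fold, comfortably above normal scatter for this assay. A178V and G81A stay blank for now, since these assumptions do not fix their heights.

The T38N bar goes at about 0.33, level with Ear2 alone within error and well below wild-type Rasd1.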